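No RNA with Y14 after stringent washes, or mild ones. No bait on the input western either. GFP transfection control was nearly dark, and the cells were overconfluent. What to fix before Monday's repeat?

The transfection is what I need to fix. With GFP nearly dark and no bait in the input, there was probably no tagged Y14 to pull down, so this run says nothing about the washes.

Overconfluent cells are the likeliest cause, since they take up DNA poorly. I'll split a healthy, low-passage culture now, then seed so that it's 60 to 70% confluent at transfection. Assuming HEK293, that's about 2.5 to 3 million cells per 10 cm dish the day before, and plating two densities gives me a choice. I'll use 10 µg DNA with 30 µg PEI, or the maker's ratio for a lipid reagent, complexed in serum-free medium for 15 to 20 minutes. Expression needs 24 to 48 hours, so a Monday pulldown means seeding on Friday and transfecting on Saturday.

The next suspects are tired reagent and poor DNA. A small GFP test in a six-well plate will separate them, comparing current and fresh reagent with my prep and one known to work. If only fresh reagent works, I'll replace mine, and if only the other prep works, I'll make new endotoxin-free DNA. If everything stays dark at the right density, I'll test for mycoplasma and thaw a new vial.

Before harvesting, I want at least half the cells green, and I'll blot a spare Y14 well alongside a lysate known to contain the tag. If GFP is bright and the control band appears but the bait doesn't, I'll sequence the construct and check that my lysis extracts nuclear protein, sonicating briefly if needed. Cotransfecting Magoh can also help, as the two stabilise each other. If expression remains poor, I can fall back on an IP of endogenous Y14 or a stable line.

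I'll keep both wash conditions unchanged, include untransfected cells, and save input, unbound and bead fractions for protein and RNA. If the plates are dark again, I'll postpone the pulldown and save the beads.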